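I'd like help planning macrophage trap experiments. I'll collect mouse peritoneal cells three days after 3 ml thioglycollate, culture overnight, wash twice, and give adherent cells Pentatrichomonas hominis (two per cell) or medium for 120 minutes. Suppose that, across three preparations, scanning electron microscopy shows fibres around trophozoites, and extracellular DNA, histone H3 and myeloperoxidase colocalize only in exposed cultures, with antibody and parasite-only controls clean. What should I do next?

I start with what the stains detect: externalized chromatin carrying myeloperoxidase, whichever cell released it. Thioglycollate also recruits neutrophils, so could these be their traps? By day three macrophages dominate, and overnight culture and washing should remove most remaining neutrophils. Stragglers could explain rare fibres, but hardly a widespread response. Parasites killed by macrophages could contribute DNA that the parasite-only control misses, but wouldn't supply myeloperoxidase.

What would I see if there were no traps and the parasites simply ruptured cells? I'd expect mostly permeable corpses with retained nuclei or diffuse debris. Drying can create fibres in electron micrographs, but wouldn't explain exposure-dependent colocalization. Passive lysis therefore seems less likely, although a fixed endpoint cannot show that release is regulated.

I'd read this as good evidence of macrophage extracellular traps and move on to quantification and mechanism. I'd image with SYTOX Green over 120 minutes, measuring lactate dehydrogenase release alongside, and use F4/80 and Ly6G staining to assign traps to cells. I'd confirm that DNase I removes the fibres, stain for citrullinated H3, and test NADPH oxidase and PAD inhibitors, checking their effects on parasites alone. Finally, I'd compare parasite survival with and without DNase to learn whether the traps do anything.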